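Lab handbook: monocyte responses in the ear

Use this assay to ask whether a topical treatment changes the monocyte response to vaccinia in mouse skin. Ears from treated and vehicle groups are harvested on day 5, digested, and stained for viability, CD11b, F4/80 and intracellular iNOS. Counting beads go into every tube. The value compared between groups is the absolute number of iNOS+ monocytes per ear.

1. Confirm the day and the endpoint. Total F4/80+ counts can mislead in vaccinia-infected ears, because Ly6C+Ly6G+ cells also stain for F4/80 and get pooled with monocytes. On day 5, however, they do not share the monocytes' iNOS expression. They add nothing to this count, and a number per ear has no F4/80+ denominator for them to swell. The usual panel is sufficient.

2. Digest each whole ear in the same way and note the fraction stained, because uneven recovery would look like a treatment effect.

3. Gate live CD11b+F4/80+ singlets, since dead cells bind antibody nonspecifically and doublets distort counts.

4. Set the iNOS boundary with fluorescence-minus-one and isotype controls, because permeabilised cells can have substantial background.

5. Calculate cells per ear as (iNOS+ events ÷ bead events) × beads added ÷ fraction of the digest stained. This corrects for the sample you did not acquire.

6. Compare the groups with one value per mouse, since ears from the same animal are not independent, and report the result as iNOS+ monocytes per ear.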